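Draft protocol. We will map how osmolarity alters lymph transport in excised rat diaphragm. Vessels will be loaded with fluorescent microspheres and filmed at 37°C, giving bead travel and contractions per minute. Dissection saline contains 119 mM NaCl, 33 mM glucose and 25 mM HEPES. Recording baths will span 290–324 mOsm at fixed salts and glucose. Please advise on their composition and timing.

Comments. That span requires a lot of some solute that is presumed to do nothing, and abundance magnifies small chemical effects. In ion channel imaging, a cholesterol-derived stabiliser can hide the response to a ligand, probably by crowding it out of its binding site.

Here, a solute that slowed contractions would make transport look more osmotically sensitive than it is. Sorbitol does slow them, by about 20% at 16.5 mM and 50% at 33 mM, even when osmolarity is constant. Please add these steps.

1. Compare working glucose levels with about 5 mM, because high glucose can also inhibit lymphatics. Choose a non-suppressive level.
2. Add 1, 16.5 or 33 mM mannitol to a 16.5 mM glucose base. Lower glucose needs its own validation.
3. Confirm that the 308 mOsm mannitol bath matches glucose-only controls.
4. Load beads and equilibrate in non-suppressive glucose-only saline.
5. Record a 5-minute mannitol baseline and one test bath, within about 20 minutes of first exposure.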